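A process described as blocked may still run well enough to matter.

Electrophysiologists try to silence a swelling-activated anion current in neutrophils by preventing swelling and replacing chloride. But exchanging the cell's contents with the recording pipette activates it anyway, and the substitute ions still pass, inflating the measured outward current.

Pharmacologists use LDN-193189 to shut down signalling through the proteins SMAD1/5. A dose that silences the response to one growth factor, BMP, only dampens the response to another, TGF-β, for reasons that remain unproven. The mechanisms differ, but each experiment has an unverified zero.

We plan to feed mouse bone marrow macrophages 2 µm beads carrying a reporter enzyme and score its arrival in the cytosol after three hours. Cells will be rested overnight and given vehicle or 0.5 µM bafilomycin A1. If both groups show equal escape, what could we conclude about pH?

This design also equates applying a block with removing a process. Whatever gets past a block can sustain the outcome and make it appear independent.

| Case | Intended block | Possible remainder |
|---|---|---|
| Neutrophils | Altered solutions | Anion current |
| Signalling | LDN-193189 | SMAD1/5 activity |
| Macrophages | Proton pump inhibitor | Mild acidity |

We could thus label acid-triggered escape pH-independent. In dendritic cells, this dose can spare escape that ammonium chloride eliminates, probably through residual acidification. Reports conflict, and in macrophages this is a suspicion to test.

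Equal escape would support at most "strong acidification is not required". To go further, track pHrodo beads across all three hours, calibrating with ionophores in known buffers. In parallel, measure escape with just enough ammonium chloride to hold the signal flat. Call acidification dispensable, within the assay's sensitivity, only if escape survives both treatments with neutralisation verified.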